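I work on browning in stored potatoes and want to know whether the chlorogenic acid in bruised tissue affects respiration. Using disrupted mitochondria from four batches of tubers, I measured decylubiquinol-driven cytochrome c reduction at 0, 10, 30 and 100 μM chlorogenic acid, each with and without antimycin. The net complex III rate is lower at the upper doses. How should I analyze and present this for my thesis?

Your net rate can fall because the total fell or because the antimycin background rose, and only the first supports inhibition. Chlorogenic acid is redox-active and may compete for the assay's substrates. Its side reactions need not run equally fast with the enzyme working and blocked, so matching the blanks by dose does not settle the matter.

1. Make your main figure show three curves in identical absolute units: the initial total rate T, the antimycin rate B and S = T − B.
2. Subtract each batch's vehicle values, and put confidence intervals across batches on ΔT, ΔB and ΔS.
3. Read them together. Falling T with stable B supports inhibition, rising B with steady T suggests interference, and movement in both may reflect both. Call T steady only if its interval is narrow.
4. If B climbs, omit the mitochondria and mix chlorogenic acid with cytochrome c, with quinol and with both. Negative results still allow a bypass that needs mitochondrial material.
5. Check catalysis independently. If you use oxygen uptake, control for oxygen consumed by oxidation of the phenolic itself.

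If background explains the loss, report that, and say that inhibition remains unestablished.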